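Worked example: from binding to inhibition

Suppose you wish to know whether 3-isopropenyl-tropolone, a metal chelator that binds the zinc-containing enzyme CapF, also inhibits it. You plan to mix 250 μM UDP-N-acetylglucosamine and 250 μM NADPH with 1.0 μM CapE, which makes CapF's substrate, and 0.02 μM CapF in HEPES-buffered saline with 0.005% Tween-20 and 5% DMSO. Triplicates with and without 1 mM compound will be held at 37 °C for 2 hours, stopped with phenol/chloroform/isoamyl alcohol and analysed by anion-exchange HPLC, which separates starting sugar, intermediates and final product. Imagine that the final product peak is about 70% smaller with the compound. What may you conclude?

In this coupled assay, CapE converts the starting sugar into keto intermediates, and CapF uses NADPH to make the final product. Slowing either enzyme could shrink the product peak, so you might wonder whether the compound is really acting on CapE.

The design makes that unlikely. CapE is present in fiftyfold molar excess, so CapF should be limiting, and unless CapE is far slower per molecule, it would have to lose most of its activity to starve CapF. It is also a short-chain dehydrogenase/reductase with no catalytic metal for a chelator to attack. Moreover, the same chromatograms show its work directly: a CapE block would leave more starting sugar and little intermediate, whereas a CapF block leaves the starting sugar consumed and the intermediates plentiful.

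With that expected pattern in the traces, you may conclude that 3-isopropenyl-tropolone inhibits CapF, reducing product formation by about 70% at 1 mM over 2 hours. A concentration series under initial-rate conditions would then give its potency.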